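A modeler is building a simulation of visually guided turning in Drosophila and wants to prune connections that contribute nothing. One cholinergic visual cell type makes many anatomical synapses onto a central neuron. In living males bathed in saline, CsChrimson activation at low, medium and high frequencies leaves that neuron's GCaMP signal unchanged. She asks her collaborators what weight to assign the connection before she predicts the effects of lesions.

Calcium imaging in an intact brain shows only the excitation that survives inhibition.

Question 1: Do these recordings justify a weight of zero?

They do not. Inhibition can hide a working connection at every frequency, and deleting it would carry that false negative into the lesion predictions.

Question 2: What should her collaborators measure first?

They should apply 150 µM picrotoxin plus 50 µM CGP54626 for 15 minutes, then repeat the stimulation in the drugs while imaging dendrites at the contact. They should also try 300 µM picrotoxin, since the recipe rests on one connection. Blocking inhibition makes even unconnected cells active, so responses must be locked to the light and absent in equally treated flies lacking retinal.

Question 3: How should the outcome enter the model?

An unmasked response supports keeping a pathway marked as suppressed in saline. Its amplitude is not a normal synaptic weight, and it proves neither directness nor state gating. Continued silence is inconclusive, so she should then simulate both with and without the connection.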